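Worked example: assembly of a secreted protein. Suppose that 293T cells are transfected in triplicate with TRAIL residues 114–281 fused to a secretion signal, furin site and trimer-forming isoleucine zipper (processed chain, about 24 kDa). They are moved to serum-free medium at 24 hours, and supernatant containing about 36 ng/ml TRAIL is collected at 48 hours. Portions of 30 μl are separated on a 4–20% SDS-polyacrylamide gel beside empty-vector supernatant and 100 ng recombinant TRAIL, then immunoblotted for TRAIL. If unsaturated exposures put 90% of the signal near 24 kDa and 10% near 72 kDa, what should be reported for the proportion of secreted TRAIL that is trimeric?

Reading band intensities as oligomer proportions assumes that the complexes survive sample preparation and electrophoresis. SDS gels were developed to separate denatured polypeptides, so that assumption works for covalently linked assemblies, such as disulfide-bonded chains run without reductant, and for a few exceptionally SDS-resistant complexes.

Your trimer is held together by noncovalent TRAIL interfaces, a zinc ion coordinated by Cys230 from each subunit, and the hydrophobic core of the isoleucine zipper. The zipper stabilises it in medium but adds no covalent link. SDS, especially with heat and reductant, should dissociate most of it. A fully trimeric supernatant could therefore give exactly your pattern, as could a largely monomeric one. The 72 kDa band may simply be trimer that escaped denaturation.

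Loading is a lesser concern. Each lane contains about 1.1 ng of TRAIL, so the upper band represents roughly 0.1 ng, beside a 100 ng standard. That makes the 10% imprecise, but loading more would not undo the dissociation.

Report that the trimeric proportion cannot be determined from this blot. You can say that the fusion is secreted at the expected chain size, with about 10% of the signal in an apparently SDS-resistant species of trimer size. Given the design, most of it is probably trimeric in solution. To measure that, run concentrated supernatant through a calibrated size-exclusion column in native buffer and assay the fractions for TRAIL. A crosslinker titration before blotting would provide supporting evidence.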